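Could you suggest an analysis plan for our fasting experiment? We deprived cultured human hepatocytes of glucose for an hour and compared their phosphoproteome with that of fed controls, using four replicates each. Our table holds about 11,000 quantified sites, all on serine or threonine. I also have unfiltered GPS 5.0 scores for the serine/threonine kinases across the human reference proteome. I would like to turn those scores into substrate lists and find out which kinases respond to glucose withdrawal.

Most people would take the high-stringency predictions and run an enrichment test, and that is the right plan for your data.

That choice causes trouble with the GPS 5.0 tyrosine models. Their substrate lists become more alike as the cutoff tightens, even between distantly related kinases, possibly because their best scores fall on the same well-studied sites. You are using the serine/threonine models on human proteins, where tightening makes the lists more distinct, so you can proceed normally.

1. Map your measured sites to the same proteome release that you scored, and restrict the predictions to known phosphosites, including your own confidently localised ones.
2. Apply the high setting, which is a 2% false-positive rate for this kinase class.
3. Check that enough of your measured sites retain a prediction to support testing. The medium setting, 6%, is available if coverage is too sparse.
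4. Use your replicates to identify sites that rise or fall without glucose, and keep the two directions separate.
5. For each kinase, run a one-sided Fisher's exact test asking whether its predicted substrates are overrepresented among the responding sites. Use all quantified sites as the background, since only those could have been called responsive. Apply the Benjamini-Hochberg correction across the tests.
6. When writing up the hits, compare their substrate lists by dividing the number of shared sites by the number in either list. Some kinases remain similar even at a suitable cutoff, so report those with a value of about 0.5 or more together.

The result will be a ranked set of candidates. Distinct lists can still contain wrong predictions, so confirm the leading kinases by inhibition or knockdown.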